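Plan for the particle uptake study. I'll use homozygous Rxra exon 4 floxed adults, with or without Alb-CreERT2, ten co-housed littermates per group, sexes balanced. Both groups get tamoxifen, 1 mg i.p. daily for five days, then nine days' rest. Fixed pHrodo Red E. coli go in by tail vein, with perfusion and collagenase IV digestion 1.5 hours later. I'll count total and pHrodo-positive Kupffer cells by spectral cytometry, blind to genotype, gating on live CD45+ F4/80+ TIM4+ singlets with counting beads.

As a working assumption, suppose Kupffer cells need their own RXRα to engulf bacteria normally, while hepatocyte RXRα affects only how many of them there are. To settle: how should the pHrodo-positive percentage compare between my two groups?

CreERT2 is made only where the albumin promoter is active, and recombines floxed DNA when tamoxifen is present. Could Kupffer cells lose Rxra too? They would have to express the driver, but they are a self-renewing myeloid population with no meaningful albumin promoter activity. Any Cre swallowed with hepatocyte debris goes to lysosomes. Deletion is therefore confined to hepatocytes, and Kupffer cells keep their RXRα in both groups.

On my working assumption, they will engulf normally, so the pHrodo-positive percentage should be about the same with and without Cre. Total Kupffer cell counts may differ, with the absolute number of pHrodo-positive cells shifting roughly in proportion.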